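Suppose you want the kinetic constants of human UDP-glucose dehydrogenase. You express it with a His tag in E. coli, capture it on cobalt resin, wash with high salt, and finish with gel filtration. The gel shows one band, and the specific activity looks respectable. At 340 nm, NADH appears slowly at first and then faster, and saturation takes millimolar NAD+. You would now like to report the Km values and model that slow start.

Before you model anything, ask what came along with the protein. Most subunits carry UDP-4-keto-xylose, a bacterial metabolite that holds the hexamer inactive. It survives salt, dialysis and gel filtration, produces your lag, and can roughly double the UDP-glucose Km while raising the NAD+ Km tenfold or more. Maximal turnover barely changes, so your quality checks miss it.

Reload the column. After your usual washes, **run 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**, until the 260 nm peak has passed. Prepare about 20 column volumes, and omit glycerol, which complexes borate and lowers the pH. Elute with 300 mM imidazole in 50 mM phosphate, pH 7.8, and dialyze.

Now verify removal. Scan imidazole-free protein at about 7 mg/mL, boil for one minute, cool, spin, and scan the supernatant. For a 1 cm path, nucleotide molarity is supernatant A262/9,820, and subunit molarity is (original A280 − supernatant A280)/50,600. Wash longer unless their ratio approaches zero. Your lag should be gone, and five minutes with 1 µM UDP-xylose should bring one back.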